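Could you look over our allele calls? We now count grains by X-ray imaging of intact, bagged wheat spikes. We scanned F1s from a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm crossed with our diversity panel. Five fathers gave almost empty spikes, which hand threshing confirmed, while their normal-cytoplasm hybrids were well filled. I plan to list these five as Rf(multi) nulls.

Backcross those five F1s, as females, to the 1RS.1BL maintainer before calling any nulls. However accurately it is measured, F1 sterility can conceal a working restorer, and fertile normal-cytoplasm hybrids do not exclude that. Select 1B + 1RS.1BL progeny with markers, bag their spikes, and scan them beside a known single-dose restorer. Most likely they will reach about 2 grains per spikelet at unchanged dosage, which indicates functional Rf(multi). Evidence for this is sparse, so check every family. Reserve "null" for sterility that survives further backcrosses and a second tester.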